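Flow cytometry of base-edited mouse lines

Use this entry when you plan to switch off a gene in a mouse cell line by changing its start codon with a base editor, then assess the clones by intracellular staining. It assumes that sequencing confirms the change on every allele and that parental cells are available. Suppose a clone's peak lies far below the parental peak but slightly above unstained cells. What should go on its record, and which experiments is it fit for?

A small shift like this can arise from nonspecific antibody binding, real protein, or both. Base editing leaves the downstream coding sequence intact, and a mouse mRNA that escapes decay can still yield a little product. This is known for Ki-67, but other genes may differ. Always do steps 1 and 2, and continue when complete absence matters.

1. Measure the mRNA by qRT-PCR and use an antibody against a downstream epitope. Persistent message makes residual protein plausible, and an N-terminal antibody could miss a shortened form.
2. Record the shift as unresolved, and never use the clone as the blank or negative gate, since that defines any remaining protein as zero. Subtract only independently measured background. A tube without primary antibody misses its cross-reactions, and negative discovery proteomics does not prove absence.
3. Give clone and parent two independent siRNAs and a control siRNA, separately. Confirm knockdown, allow for protein turnover, and acquire identically. A fall with both siRNAs indicates residual protein. A shift that persists while parental staining clears is probably background. Poor knockdown settles nothing.
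4. If the signal falls or stays unresolved, delete the coding region independently. One workable recipe uses two TALEN pairs, cutting at the start codon and just past the stop codon, with a GFP knock-in construct carrying homology arms. Enrich with a co-transfected hygromycin-resistance reporter of nuclease activity and screen about a hundred clones.
5. Verify locus, transcript and protein, because intended deletions can be rearrangements. Inspect overexposed images of the normally brightest cells.
6. Stain all three lines together, in a channel clear of GFP. For a first estimate of the remaining fraction, try (M − N)/(W − N), using mutant, null and wild-type intensities in the linear range.

Release the clone as strongly depleted, and use the verified null for any claim that the protein is dispensable.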